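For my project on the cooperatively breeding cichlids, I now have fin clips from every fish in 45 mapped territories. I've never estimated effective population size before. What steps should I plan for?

Plan on a sibship estimate in COLONY, which infers effective size from how often young fish share parents.

- Store clips in 95% ethanol, recording territory, length, sex and status.
- Genotype 15 to 20 microsatellites or a few hundred SNPs, repeating 10% to measure error.
- Remove duplicates and unreliable loci, but keep relatives, since they provide the signal. If you later thin kin by distance, compare several cutoffs, as going beyond one territory might lower the estimate (untested in fish).
- Enter one juvenile size class as offspring, with breeders and mature helpers as candidate parents. Allow polygamy and run three seeds.
- Cross-check using linkage disequilibrium in NeEstimator.

One cohort gives the effective number of breeders, so report it as that, with its confidence interval. Expect far fewer than your head count, because dominants produce most of the young.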